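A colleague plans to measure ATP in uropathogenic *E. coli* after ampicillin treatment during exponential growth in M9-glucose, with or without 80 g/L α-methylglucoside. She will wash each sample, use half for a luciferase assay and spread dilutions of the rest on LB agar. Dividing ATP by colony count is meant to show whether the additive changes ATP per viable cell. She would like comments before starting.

The denominator is the part to change. In at least one uropathogenic strain treated this way in plain M9-glucose, LB plates reveal about 50 times fewer survivors than liquid recovery or imaging. Most of the missing cells are lost during recovery after washout, for reasons not yet established. With this dose of α-methylglucoside, plates and imaging give similar answers. If her strain behaves that way, she would overstate the additive's protection and inflate ATP per survivor about 50-fold in the control alone. The additive would seem to lower cellular ATP even if it had no such effect.

I recommend a most probable number (MPN) count, as follows.

1. Collect and wash samples from both conditions before and after treatment. Divide each among the ATP assay, LB plates and MPN.
2. Fill 48-well plates with 450 µL per well of the corresponding medium without ampicillin, keeping the additive for cultures that had it.
3. Add 50 µL of cells to the first well, mix and carry 50 µL onward. Run three series, each long enough to end in wells without cells.
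4. Guard against evaporation and incubate, as a first estimate, for several hours of lag plus about 28 doublings in that medium.
5. Score turbidity, consult a three-tube MPN table and correct for dilution.
6. Sort out any disagreement in untreated samples. If MPN exceeds plates by about tenfold or more only after treatment, confirm that with fresh cultures.

Three series leave roughly fivefold uncertainty, which carries into the ATP ratio, so borderline results will need more wells. Imaging regrowth would be a useful confirmation if she has microfluidics, though it alters the treatment environment. Bulk ATP can also include a contribution from intact cells that never regrow.

She should normalise both conditions to MPN, returning to colonies only if treated counts agree within about fivefold in both.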